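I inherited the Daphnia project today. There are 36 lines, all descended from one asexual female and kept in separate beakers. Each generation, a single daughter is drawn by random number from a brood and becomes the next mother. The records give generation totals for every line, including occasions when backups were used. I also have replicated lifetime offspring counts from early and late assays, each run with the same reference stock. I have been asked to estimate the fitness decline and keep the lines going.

The usual approach is to pass on a random founder and read the change in fitness as the effect of accumulated mutations. Its weak point is that a supposedly random transfer can conceal a consistent choice. With bacteria on agar, I could choose colonies perfectly fairly and still select at every passage by always touching the same part. Centers would tend to give me slower, tougher lines than edges, and I would need to suspend each complete colony before plating.

Does anything here play that role? It would take a population that grows for many generations between transfers, with founders repeatedly taken from one region. These lines go through one animal every generation, and a random number decides which. No such population forms. I have nothing to homogenize and no reason to add stress assays on that account, so the usual approach stands.

Here is what I will do.

1. I will continue drawing one daughter per line by random number, with food and temperature unchanged.
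2. I will work out the generations each line completed between assays, allowing for the setbacks when backups were used. Calendar time will not do, because lines reproduce at different speeds.
3. I will divide each line's mean offspring count by the reference mean from the same assay.
4. For each line, I will subtract late relative fitness from early relative fitness and divide by the intervening generations.
5. I will average those rates and obtain an interval by resampling whole lines, along with the reference replicates.
6. I will estimate how much the variance among lines has grown, separating it from variation among replicate animals.
7. I will report backup use and any extinctions, since lethal and sterilizing mutations cannot be carried forward.

The result will go into the report as the decline per generation among surviving lines, and tomorrow's transfers can proceed as scheduled.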